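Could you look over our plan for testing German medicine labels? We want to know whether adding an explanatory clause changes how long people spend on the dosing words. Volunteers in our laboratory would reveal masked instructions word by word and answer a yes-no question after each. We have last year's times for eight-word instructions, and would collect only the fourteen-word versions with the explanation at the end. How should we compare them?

Plan on a new control. In online Czech reading with word-by-word keypresses and typed answers, people given lengthened sentences spend about a quarter less time on the unchanged words than people given short versions. That isn't established for German, laboratory sessions or yes-no questions, but if it carries over, you would credit the explanation with a speedup unrelated to its meaning.

If a neutral six-word ending costs nothing and preserves your question, add it to the controls. Randomize volunteers between the two fourteen-word versions during the same period, and compare dosing words at identical positions.

If the control must remain a bare instruction, pilot length first. Randomly assign concurrent readers to bare or neutrally lengthened instructions, with identical questions and trial counts. Compare log times in a mixed model with participant and item effects, omitting words that end either version or directly follow an insertion. Don't subtract personal reading speeds, since that erases group differences.

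Keep the bare control, collected concurrently, only if the confidence interval excludes any gap that would matter. Otherwise, try the equal-length design first.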